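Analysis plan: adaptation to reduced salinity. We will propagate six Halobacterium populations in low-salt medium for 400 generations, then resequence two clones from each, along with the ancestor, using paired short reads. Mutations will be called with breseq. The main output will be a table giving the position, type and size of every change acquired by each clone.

After removing ancestral variants, we will provisionally classify every 1→2 duplication of about 8–11 bp as a probable insertion sequence. In Halobacterium, such a breseq call can represent a kilobase or more of added DNA, with only the duplicated target site reported. Copying the call into our table could therefore misstate both type and size. Because replication slippage also makes true short duplications, we will amplify each flagged locus with flanking primers and compare the product with its reference length. Each product will be Sanger-sequenced, and that structure will go in the table.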